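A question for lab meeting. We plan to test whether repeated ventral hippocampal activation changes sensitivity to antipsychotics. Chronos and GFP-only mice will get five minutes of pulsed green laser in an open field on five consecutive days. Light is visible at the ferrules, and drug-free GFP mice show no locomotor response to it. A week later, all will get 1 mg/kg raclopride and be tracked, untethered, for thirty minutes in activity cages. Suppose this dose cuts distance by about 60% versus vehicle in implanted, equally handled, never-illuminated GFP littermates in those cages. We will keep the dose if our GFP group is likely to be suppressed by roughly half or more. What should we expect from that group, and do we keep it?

The reference mice match our GFP group in construct, implant, handling, litter and test cages, and their distance falls by about 60%. What separates the groups is five short sessions of green light, so the question is whether that light leaves anything behind a week later.

Some light escapes at the ferrules and reaches the eyes. It could become a cue or a mild stressor associated with the open field. The absence of a drug-free locomotor response argues against strong aversion, although it would not exclude flashes arousing a mouse slowed by raclopride. That would require light during the drug test, however, and these mice will be untethered and unlit. A learned response would also have to survive a week and transfer to different cages without its main cues, which seems unlikely.

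The remaining light enters the ventral hippocampus. GFP can absorb a little, but it opens no channel, so it should not produce the repeated firing intended with Chronos. Light absorbed by blood and tissue becomes heat. The power is not given, but at ordinary pulsed settings I expect slight, transient warming. An injury large enough to alter dopamine antagonist sensitivity a week later is a stretch, and nothing described points to one.

Raclopride then goes into animals that have no stated previous exposure, so tolerance is not a concern, and earlier illumination offers no plausible route to altered absorption or clearance. Its effect finally becomes a distance score. Low baseline activity could hide suppression, but the reference result shows that these cages leave enough range. Sampling noise could pull a small group below 50%, without shifting the expected value. A reduction near 60% also leaves room for the Chronos mice to differ in either direction.

I expect the GFP group to be suppressed by about 60% relative to vehicle, and we should keep 1 mg/kg. My one precaution is to match the injection-to-tracking interval used for the littermates, because raclopride acts fairly briefly. This is a forecast from closely matched animals, but I am quite confident that the group will meet the criterion.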